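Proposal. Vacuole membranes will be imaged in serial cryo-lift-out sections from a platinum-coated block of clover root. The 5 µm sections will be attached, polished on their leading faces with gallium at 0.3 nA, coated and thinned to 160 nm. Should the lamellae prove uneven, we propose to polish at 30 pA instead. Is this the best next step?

Review. Both versions send the finishing beam in through material with no covering. Topography at that point probably gets etched down the cut and handed on to the coating, however weak the beam. Here that material is each section's top, since the block's platinum doesn't extend to fresh cuts. Your fallback could take ten times as long and still give streaked lamellae.

Please replace it with a cap applied before polishing, preferably from the outset. Deposit organometallic platinum straight onto the tops for about 20 seconds, polish the faces through it at 1 nA, and then coat them for about 60 seconds at the milling angle. Support for this is qualitative and inconsistent across labs, so include a trial section, with a gap-free platinum band and minimal streaking by cryo-TEM as the acceptance criteria.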